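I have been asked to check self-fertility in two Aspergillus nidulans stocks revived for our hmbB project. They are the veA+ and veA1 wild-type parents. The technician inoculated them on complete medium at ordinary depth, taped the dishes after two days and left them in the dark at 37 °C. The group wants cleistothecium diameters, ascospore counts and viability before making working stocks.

Do these plates need repeating? Taping would worry me with an hmbB deletion strain, which makes mostly tiny, nearly barren cleistothecia on taped or ordinary unsealed plates. For that mutant I would pour 40–45 mL per 9 cm dish, leave the lid unsealed and search the colony perimeter at about four weeks.

But both of my stocks are wild type, with hmbB intact. Wild type fruits whether sealed or not, and nobody is using these plates to draw conclusions about the mutant. I can score them as they are.

I will let each stock mature, remembering that veA background affects timing. Then I will clean at least ten cleistothecia per stock, measure them, crush them individually and count ascospores under the microscope. After plating a known number, I will calculate percentage viability as 100 × colonies / ascospores plated.

I expect diameters of about 180–300 µm, with 100,000 to a million spores each and roughly 30% viability. If the stocks come close to that, I will pass them.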